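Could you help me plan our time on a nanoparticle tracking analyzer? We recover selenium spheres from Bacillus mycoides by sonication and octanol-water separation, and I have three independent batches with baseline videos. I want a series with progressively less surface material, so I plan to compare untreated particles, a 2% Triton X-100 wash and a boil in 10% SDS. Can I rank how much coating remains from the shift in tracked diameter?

Diameter cannot give you that ranking, whichever instrument measures it. Triton removes less of the lipid-rich natural cap than boiling SDS, yet can aggregate the particles more. After SDS, diameter may show no significant change or grow stepwise as cap is lost, even for the same strain, and nobody knows why. Measure composition and aggregation separately.

1. Split each batch three ways. Leave one portion untreated, give one 2% Triton at 27°C for 20 minutes, and give one 10% SDS at 100°C for 30 minutes. Wash all twice in water, and measure in triplicate.
2. Pellet and resuspend the particles. Assay supernatants separately so that detached material is not counted as cap.
3. Measure carbohydrate directly on the particles with phenol-sulfuric acid at 490 nm. Add chemically made selenium nanoparticles to the sugar standards to match each sample's background absorbance.
4. For protein, spot particles on filter paper, rinse in methanol, stain with Coomassie and destain. Read the eluted dye at 595 nm against albumin.
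5. Extract lipids with 2:1 chloroform:methanol and run a sulfo-phospho-vanillin assay at 540 nm against oleic acid. This misses saturated fatty acids.
6. Express each component per milligram of dry particles, and calculate the fraction removed as 1 − treated/untreated.
7. Record size distributions in water with consistent tracking settings, and measure zeta potential. Larger diameters suggest aggregation, but unchanged ones do not establish an intact cap.
8. Examine several electron microscopy fields, because clusters and single particles can coexist.

Expect Triton to increase diameter with little protein or carbohydrate loss, and SDS to remove most protein without leaving bare particles. Findings are mixed across laboratories, so confirm the order in your own batches. Adding SDS portions boiled for 0 and 10 minutes will show whether yours grow stepwise.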